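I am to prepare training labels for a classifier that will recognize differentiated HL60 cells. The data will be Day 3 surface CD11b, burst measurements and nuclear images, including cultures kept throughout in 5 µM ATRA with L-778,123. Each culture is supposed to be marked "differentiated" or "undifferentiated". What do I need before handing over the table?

Marking the inhibitor cultures "undifferentiated" would teach the model to overlook strong granulocytic transcription, since the drug depresses all three inputs while those genes are on.

I need Day 3 ITGAM, ITGB2 and JAML qPCR, with untreated, drug-only and ATRA plus vehicle references. I also need cultures washed free of both agents at 24 hours, beside an ATRA-only pulse. By Day 3, these gain markers and burst yet keep unlobulated nuclei. Transcripts alone cannot justify "mature" either, so I will supply separate labels for transcription, surface display, burst and shape.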